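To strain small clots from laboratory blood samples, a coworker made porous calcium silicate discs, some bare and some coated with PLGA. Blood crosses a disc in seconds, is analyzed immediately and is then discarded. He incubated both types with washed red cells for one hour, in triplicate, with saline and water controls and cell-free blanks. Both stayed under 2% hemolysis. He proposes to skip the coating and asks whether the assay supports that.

It does. Short assays mislead when a reactive ceramic stays with cells for many hours and keeps altering their medium, as a bone scaffold can. That calls for readings at 1 and 24 hours, each with its own controls. Here, blood touches the disc for seconds and is used at once, so his hour already far exceeds the real exposure. The usual calculation on blank-corrected absorbances, 100 × (sample − saline)/(water − saline), answers his question. He can report both types as non-hemolytic under these conditions, and hemolysis gives him no reason to coat them.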